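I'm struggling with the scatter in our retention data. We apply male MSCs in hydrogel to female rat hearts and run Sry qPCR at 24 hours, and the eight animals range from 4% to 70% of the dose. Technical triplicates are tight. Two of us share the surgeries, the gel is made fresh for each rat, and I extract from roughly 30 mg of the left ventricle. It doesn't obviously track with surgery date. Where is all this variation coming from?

My best bet is the 30 mg sample. It is only a few percent of the ventricle, and the cells sit in a patch, so scaling up mostly measures where you cut. Tight triplicates only vouch for the PCR.

Homogenize the whole ventricular mass, including the surface gel, and extract from aliquots. Avoid rinsing the surface, and assay adherent pericardium separately. If you kept the remaining tissue, test three separate pieces from a few hearts, then homogenize the rest. Large differences within a heart would confirm a sampling problem.

If scatter survives that, check these next:

- Gel may be sliding off, or the two of you may apply it differently. Split the results by surgeon, though eight animals will only reveal a large effect, and standardize blotting and setting time. If it is PuraMatrix, use 0.8 to 1.0% without neutralizing it first, since weaker gel, or gel neutralized and then sonicated smooth, holds poorly on a beating heart.
- The dose may vary as cells settle or stay in the tip. Resuspend before each mix, fix the time to application, and save an equal aliquot of each preparation for qPCR.
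- DNA recovery may vary. Normalize to an autosomal gene and build standards from known male cell numbers spiked into female heart homogenate.

Next time, include two or three hearts harvested immediately after application. If those agree while the 24 hour hearts scatter, you are seeing real differences in loss or survival.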